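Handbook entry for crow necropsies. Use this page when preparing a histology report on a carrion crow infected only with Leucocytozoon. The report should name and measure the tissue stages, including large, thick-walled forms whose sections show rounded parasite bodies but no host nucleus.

The absent nucleus matters, because vessels holding apparent meronts can imitate megalomeronts. That is known from very few tawny owls with lSTAL5, and crows may or may not share it.

1. Search further levels, since one section can miss the central body.
2. Stain for smooth muscle actin, since the "capsule" could be vessel wall.
3. Seek a lining, blood or branches, since staining alone is inconclusive.

Report a megalomeront if one enlarged cell contains a central body. Without one, report an intravascular cluster consistent with meronts if steps 2 and 3 are both positive. Otherwise, leave it unstaged.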